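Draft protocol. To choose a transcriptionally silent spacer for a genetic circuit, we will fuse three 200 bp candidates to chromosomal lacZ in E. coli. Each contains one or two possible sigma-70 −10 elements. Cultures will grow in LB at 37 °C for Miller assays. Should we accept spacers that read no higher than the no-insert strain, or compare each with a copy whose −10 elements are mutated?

Comments. The first option lets a different construct define each spacer's background. A control with extra activity of its own sets that allowance too high. In some leukaemia lines, the "inactive" compound PIR3.5 kills more cells than the inhibitor it controls for, making subtraction meaningless.

Here the no-insert strain can give about 5 Miller units when a fragment's true background is about 2, possibly because inserts reduce read-through. A weak promoter could fill that gap, and you would put an active spacer into your circuit. The gap may differ for each fragment, so take the second option.

1. Change the −11 adenine to thymine in every candidate element, preserving length and junctions.
2. Assay intact, fully mutated and no-insert strains together.
3. Reject any spacer whose expression reproducibly falls on mutation, even if it matches the no-insert strain.
4. Record background-level spacers that lack a matched mutant as unresolved, however tight the replicates.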